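It is easy to conclude that a cell line makes defective myeloperoxidase when the secreted enzyme shows little activity. Yet peroxide in the culture medium can ruin good enzyme before harvest. Catalase prevents this by destroying peroxide, provided it is there while the cells grow. In general, a protective agent saves only what is still intact when it arrives.

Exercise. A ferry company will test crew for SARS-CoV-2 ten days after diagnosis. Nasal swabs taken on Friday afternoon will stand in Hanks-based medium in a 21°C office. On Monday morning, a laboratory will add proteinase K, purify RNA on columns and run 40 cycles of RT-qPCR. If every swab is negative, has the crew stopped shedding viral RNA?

Solution. The weekend corresponds to the time in culture, viral RNA to myeloperoxidase, and nasal RNases, probably, to peroxide. Monday's protease is like catalase added after harvest. Small amounts of RNA could have dropped below detection, so the negatives cannot exclude low-level shedding.

Have the protease waiting for the swab. Mix 20 µL of 20 mg/mL proteinase K with nuclease-free water to make 1 mL per tube. Although dilute and unbuffered, it can be stocked at room temperature for two weeks. Modest evidence indicates that RNA then survives three days, and the tube can be heated before anyone uncaps it: 30 minutes at 37°C, then 30 at 75°C. Before reporting negatives, validate inactivation, test paired patient swabs, and confirm that virus spiked into nasal fluid near the detection limit is still detected after a weekend.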